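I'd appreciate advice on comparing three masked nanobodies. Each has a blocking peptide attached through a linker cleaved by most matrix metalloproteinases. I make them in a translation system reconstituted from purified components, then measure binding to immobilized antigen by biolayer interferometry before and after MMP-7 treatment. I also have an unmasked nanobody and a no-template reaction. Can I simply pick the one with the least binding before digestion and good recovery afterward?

Yes. That comparison can mislead with HEK-293T, whose MMP-2, -11, -15, -16 and -17 may remove masks early, even under marimastat, making a five-gene knockout useful. Your synthesis uses purified components and your readout contains no cells, so there is no host MMP to remove.

Match concentrations within the assay's linear range and calculate (undigested − blank)/(unmasked − blank), using the no-template reaction as the blank. Choose the lowest value among candidates that recover roughly full binding. Experience with premature cleavage varies across labs, so confirm full-length product on your usual gel.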